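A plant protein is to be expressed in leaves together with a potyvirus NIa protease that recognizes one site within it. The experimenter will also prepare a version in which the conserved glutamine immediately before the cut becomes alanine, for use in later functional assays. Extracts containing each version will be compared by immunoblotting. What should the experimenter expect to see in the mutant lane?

The lane may show intact protein alone, or it may also contain fragments much like wild type's. This substitution blocks plum pox protease cleavage of Arabidopsis KAN1 in vitro, yet leaves Arabidopsis EML2 cleavable in leaves.

Begin with recognition. The enzyme contacts several residues, numbered backward from the cut as P1, P2 and so on. Replacing P1 preserves the rest. The enzyme might then cut the original bond anyway, or it might cut one residue upstream if a P5 valine can act as the preferred P4 valine. A gel cannot separate these possibilities, so the design has to rest on whether cutting occurs at all.

Next consider what cutting leaves behind. Either route would yield pieces of essentially wild-type size, which tells you where to look. Meanwhile, the leaf keeps making substrate, so plenty can remain intact. This makes the pieces the useful readout. Because one of them may hardly build up, both termini need tags.

Then exclude misleading lanes. Unrelated degradation can create small bands, which calls for an inactive-protease control. Poor enzyme activity can make anything look resistant, which calls for wild-type substrate. Cleavage also depends on conditions, so use those of the planned functional assays.

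Together, these requirements give the procedure. Express doubly tagged wild type and mutant, each with active and with inactive protease, and probe for both tags. If wild type is barely cut, improve the assay before judging. If it is cut well and the mutant gives no pieces, retain the mutant. If the mutant gives pieces of about wild-type size only with active enzyme, reject it.

After a rejection, the first thing to try is alanine at P2 as well as P1. That is not guaranteed to protect a new substrate, so put it through the same procedure and use it when it gives no fragments beside well-cut wild type.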